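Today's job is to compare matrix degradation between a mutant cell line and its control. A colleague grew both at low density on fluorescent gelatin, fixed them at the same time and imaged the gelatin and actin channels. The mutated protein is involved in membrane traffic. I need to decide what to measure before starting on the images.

Most people would score the holes under cells first. That would miss protease released on vesicles, whose effect elsewhere may change far more, while one combined total would understate the bigger change. I will therefore mask the cells and keep separate tallies: the percentage degrading, inside spots per degrading cell, and outside spots per cell-free area. The last needs matched cell densities and a blank without cells. Outside holes might be migration footprints, so I will also track both lines on this same gelatin. Similar speeds would argue against extra travel, without proving secretion.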